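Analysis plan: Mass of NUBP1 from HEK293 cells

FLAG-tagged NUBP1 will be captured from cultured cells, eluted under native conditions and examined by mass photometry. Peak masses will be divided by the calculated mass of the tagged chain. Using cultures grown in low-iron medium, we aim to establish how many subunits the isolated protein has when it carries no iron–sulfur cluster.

The eluate's mass alone will not define the apo state. Bacterially expressed NUBP1 can remain fully dimeric with essentially no cluster, yet chelation converts it to monomer. This has not been demonstrated in human cells, but the same intersubunit cysteines are present.

The deciding comparison will include untreated eluate, eluate kept overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid (PDC) and 25 mM MOPS at pH 7.0, and a salt control of equal ionic strength. We will also isolate a C-terminal double-alanine mutant and verify its folding. Samples will be checked for copurifying partners and measured in 5 mM DTT at identical concentrations, since dilution can itself separate subunits.

Following PDC removal, treated and mutant proteins will undergo anaerobic reconstitution with iron and sulfide, or iron alone, followed immediately by desalting and mass, iron and sulfide measurements. Only dimerization requiring both sulfide and the cysteines will be attributed to cluster.

Any ambiguous pattern will trigger folding, thiol and metal assays. If mutation and PDC each give monomer while the salt control stays paired, we will report the isolated apo protein as monomeric.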